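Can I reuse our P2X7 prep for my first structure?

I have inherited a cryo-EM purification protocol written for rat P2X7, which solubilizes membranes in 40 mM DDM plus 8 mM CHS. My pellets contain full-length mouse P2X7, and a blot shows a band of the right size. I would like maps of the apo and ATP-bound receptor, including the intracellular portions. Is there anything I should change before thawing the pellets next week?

Most people would start by running the inherited protocol unchanged, and that is the right choice here.

Borrowing it causes trouble when the target is human P2X7. That ortholog needs roughly 17 mM CHS alongside the 40 mM DDM, or its cytoplasmic domains may be faint or absent in an otherwise good map. You are expressing mouse P2X7, which, like rat, does fine with 8 mM.

1. Isolate your membranes and homogenize them in 150 mM NaCl, 15% glycerol and 50 mM Tris, pH 8.0.
2. Add dissolved detergent stock to give 40 mM DDM and 8 mM CHS. For a 50 mL extraction, that means 1.02 g DDM and 243 mg CHS Tris salt. Sonication helps the stock dissolve.
3. Rotate the mixture at 4 °C for an hour and a half.
4. Clear it with a one-hour spin at 186,000 × g, also at 4 °C. The mixing and spin settings are ordinary defaults.
5. Take the supernatant through your affinity column using Tris-buffered saline supplemented with 1 mM DDM, 0.2 mM CHS and 5% glycerol.
6. Finish on a sizing column in 100 mM NaCl, 0.5 mM DDM and 20 mM HEPES, pH 7.0. Use the peak for your apo and ATP grids.
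7. Collect a small dataset and run 3D classification to confirm that the cap, C-cys anchor and ballast are present before booking a long session.

When you compare states, don't use visible sterol as your quality test. Even in human P2X7, the CHS molecules that can appear beside the helices in the closed state have not been seen in the open state. Judge your sample by the protein density. Nothing you describe gives you a reason to spend membranes on extra CHS.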